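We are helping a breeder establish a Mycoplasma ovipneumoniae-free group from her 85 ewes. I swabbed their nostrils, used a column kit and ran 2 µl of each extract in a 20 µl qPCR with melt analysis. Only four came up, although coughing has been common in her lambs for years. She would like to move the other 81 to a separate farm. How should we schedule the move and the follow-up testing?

Postpone the move, because those 81 results do not establish freedom from infection. Nasal material can suppress PCR completely even after column cleanup, and the nose is a poor place to find carriers.

1. Resample from the nasopharynx, where you can expect more organism, less background DNA and less inhibition. Measure from the nostril to the inner corner of the eye, and advance a long swab ventromedially to that depth. This matters because nasal testing can overlook most carriers even with the PCR corrected.
2. Quantify DNA in old and new extracts. Be wary at around 200 ng per reaction, though this is only a rough guide and DNA is an unproven culprit.
3. Mix 2 µl of every extract with 18 µl of nuclease-free water and test it beside the original. Include all the negatives. A specific melt peak in either reaction makes the ewe positive. Your four nasal positives could become several times that number, and deep swabs may benefit too.
4. Work out Cq at 1:10 minus Cq neat. Clean template shifts by the size of the standard curve's slope, roughly 3.3 cycles. A much smaller or negative shift shows inhibition.
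5. Tally the ewes found only at 1:10 and those found only neat, and let that decide the dilution for follow-up rounds. Shifts alone overlook fully blocked samples. Supporting data are limited, so if nothing is rescued and shifts are normal, continue neat.
6. If you need loads for inhibited extracts, multiply the diluted result by ten, after checking it with a spike or another dilution.
7. Verify some positives and negatives by nested rpoB or conventional 16S PCR. Sequence the products, since other mycoplasmas can produce a convincing band.

Select the group from the nasopharyngeal results, and repeat that testing before moving anyone, since one missed carrier could defeat the project.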